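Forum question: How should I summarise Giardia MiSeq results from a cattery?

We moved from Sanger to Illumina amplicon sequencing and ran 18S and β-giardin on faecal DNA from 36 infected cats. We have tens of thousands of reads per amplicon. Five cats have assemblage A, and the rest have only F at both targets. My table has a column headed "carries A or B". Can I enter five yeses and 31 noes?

Best answer: Add an assay that can reveal B in a mixture before entering any noes. For now, those 31 cats are undetermined.

Your sequencer reads what the PCR made. Each primer pair can favour one assemblage, and both of your targets often miss B. Depth helps with rare products, but it cannot recover a template that never amplified. Two assays with the same blind spot will agree however deeply you sequence them.

1. Keep 18S as your screen because it amplifies readily, and confirm that your trimmed reads cover the 5′ positions distinguishing F. Keep β-giardin too, remembering that it can also miss A.
2. Run GDH on all 36 extracts. It may fail on many, even most, but it can expose B that the others overlook. Triose-phosphate isomerase or assemblage-specific PCRs are reasonable additions.
3. List every assemblage found in each cat. F, F and B across three loci is a probable mixture, so do not let the two Fs outvote B. Repeat surprises with blanks, since contamination, misassigned reads or recombination can also produce disagreement.
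4. Write "yes" for reliable A or B anywhere. Write "no", meaning none detected, only when assays able to reveal both in mixtures have worked. Everything else is "undetermined", including F at two loci with a failed GDH.
5. Audit the panel. For each assay and assemblage, divide the number of cats it detected by the number detected by any assay. Keep other host species separate. This flatters sensitivity because infections missed everywhere go uncounted, so also try known mixtures of F with A or B DNA.
6. Present the positive fraction as a minimum, next to the number undetermined.

Evidence on which assay misses what is limited and depends on primers, so don't borrow a correction factor. Also, finding A or B does not show that a cat infected anyone.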